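Trimming a binding motif is supposed to show which residues grip a partner. Removing the residue after a phosphoserine can seem to abolish 14-3-3 protein binding in cells, although affinity falls only moderately. The trim also impairs the phosphorylation needed for binding.

Replacing tyrosine with phenylalanine is supposed merely to prevent phosphorylation. In one bacterial kinase it can imitate phosphorylation instead, probably by disrupting a contact between subunits. In each case, a single edit has two consequences that get read as one.

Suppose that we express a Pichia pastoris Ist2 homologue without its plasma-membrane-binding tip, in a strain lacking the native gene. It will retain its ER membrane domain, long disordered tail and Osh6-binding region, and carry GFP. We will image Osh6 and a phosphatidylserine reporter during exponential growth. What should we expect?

The tip, like the trimmed residue, may serve twice, attaching the tail and keeping it functional. A reporter defect could therefore overstate the need for tethering, although nothing predicts a reversal like the kinase's.

Do not assume a clean shift to the general ER. Budding yeast Ist2 cut after residue 877 can mislocalize and seem to aggregate, and another plasma membrane anchor rescues it. Its tail probably needs fixing at both ends. Laboratories get mixed results, so treat this as a possibility to test in Pichia.

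1. Image the truncation, full-length protein and a prenylated truncation with an ER marker. Clean release should give a nuclear ring.
2. If stray puncta or weak signal recur across transformants, redesign.
3. Pilot the untested option of grafting the equivalent of residues 704–761 onto an ER resident, with a 23- or 40-residue spacer.
4. Confirm localization and Osh6 recruitment before interpreting the reporter.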